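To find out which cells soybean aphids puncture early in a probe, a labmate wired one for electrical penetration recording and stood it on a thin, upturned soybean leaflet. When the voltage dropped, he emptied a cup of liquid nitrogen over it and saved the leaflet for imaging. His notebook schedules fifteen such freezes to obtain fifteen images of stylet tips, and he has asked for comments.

He should turn the leaflet and tether over together, let the aphid hang below, and pour on the upper face while recording. An exposed aphid tends to be flushed away with its stylets, whereas the blade takes the force of the stream and still passes on the cold. His schedule also needs to grow. Half to two thirds of attempts will fail to retain stylets even this way, so fifteen images call for at least 30 to 45 freezes, plus dissection spares. The improvement is unmeasured, and he should check his yield early.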